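When fixing a second enzyme to yeast fat droplets cuts a pathway's yield, it is easy to decide that the newcomer is defective. Yet each enzyme can help when attached alone. They probably compete for room, and wherever components share something finite, adding a sound one can make performance worse.

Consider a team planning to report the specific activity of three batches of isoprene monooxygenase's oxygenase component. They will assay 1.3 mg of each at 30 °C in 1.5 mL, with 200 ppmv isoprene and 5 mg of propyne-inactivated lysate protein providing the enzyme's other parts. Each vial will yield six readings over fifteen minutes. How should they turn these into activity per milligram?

Dividing by mass assumes that every milligram contributes equally, but these milligrams share something finite too. The lysate's partner proteins are their droplet surface. Although the competitors are now identical molecules, an excess still reduces total output, probably by tying up partners in complexes that cannot work. The team could report an active batch as nearly dead, and no arithmetic would recover the true figure.

The calculation needs a dose series. Their ratio is 0.26 mg of oxygenase per mg of lysate protein, and the limited evidence says that about 0.1 works while 0.25 can fail. They should try 0.125, 0.25, 0.5 and 1 mg of each batch with lysate held constant. Keeping only doses where the rate climbs proportionally, they can then subtract the inactivated lysate's rate and divide by the milligrams added.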